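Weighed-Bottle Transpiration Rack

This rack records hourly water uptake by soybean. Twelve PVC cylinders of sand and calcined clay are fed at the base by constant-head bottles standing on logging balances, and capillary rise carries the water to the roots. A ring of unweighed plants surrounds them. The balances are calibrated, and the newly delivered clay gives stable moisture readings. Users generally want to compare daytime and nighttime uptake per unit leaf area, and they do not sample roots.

Uptake records reflect the container and medium as well as the plant, and wick-fed soybean in this kind of mix can grow stunted and shallow-rooted in bare PVC. An accurate balance cannot correct that.

1. Grow a few plants to maturity in the new clay before using the rack. Stable moisture does not rule out a product that causes leaf necrosis or premature death.
2. Sleeve all twelve cylinders with polyethylene before packing them. The sleeve matters for growth even if nobody pulls out the roots.
3. Leave each sleeve open underneath, because the mix must contact the wet bed to draw water.
4. Sleeve the surrounding ring too, since undersized neighbors cast less shade on the measured plants.
5. Take uptake as bottle mass lost per hour, counting 1 g as 1 mL, and divide by leaf area.
6. Open a few cylinders afterward, because balances cannot reveal shallow rooting.

Support for sleeving is limited to one soybean system, with no established mechanism. To check it here, compare shoot mass and root depth in replicate sleeved and bare cylinders.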